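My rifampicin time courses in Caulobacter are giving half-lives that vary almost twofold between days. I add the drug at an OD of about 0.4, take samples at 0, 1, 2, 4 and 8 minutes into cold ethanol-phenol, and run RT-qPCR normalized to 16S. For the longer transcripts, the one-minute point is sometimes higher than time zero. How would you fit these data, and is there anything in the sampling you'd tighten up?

I'd fit a plateau followed by exponential decay. Rifampicin blocks initiation but lets elongating polymerases finish, so an amplicon far from the promoter keeps being made for a while. At a few tens of nucleotides per second, a site 2 kb downstream has roughly a minute's delay. That explains a flat first minute, and noise or a poor zero sample can turn it into a rise. Forcing one exponential through those points inflates the half-life and makes it unstable.

Fit log abundance as constant until a delay time and linear afterward, with the starting level free. The half-life is ln 2 divided by the decay constant. Exclude late points that have reached background, fit each day separately, and compare the estimates. Five points barely support this model, so for your existing data, fit only the declining points and treat any estimate based on two as rough.

Many Caulobacter messages have half-lives of a minute or two or less, so next time I'd sample at 0, 0.5, 1, 1.5, 2, 3, 4, 6 and 10 minutes. Take duplicate zeros just before adding drug, keep the flask shaking at temperature, and record the actual quench times. Have the stop solution already aliquoted and mix immediately. Use fresh, light-protected rifampicin at about 200 µg/mL, and keep the medium, OD and preculture history consistent. Moving amplicons near the 5′ end will shorten the delay, but keep their positions fixed across comparisons.

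Normalizing to 16S is reasonable, but it's so abundant that it can add substantial error. Dilute the cDNA about a thousandfold for that assay, check that reverse transcription is linear with input, and include no-RT controls, because residual DNA flattens late points.

To locate the remaining variation, rerun RNA from your fastest and slowest days in one RT batch on one plate. If they converge, it's the assay, and an RNA spike-in will help track it. If they don't, look at drug delivery, timing and culture state.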